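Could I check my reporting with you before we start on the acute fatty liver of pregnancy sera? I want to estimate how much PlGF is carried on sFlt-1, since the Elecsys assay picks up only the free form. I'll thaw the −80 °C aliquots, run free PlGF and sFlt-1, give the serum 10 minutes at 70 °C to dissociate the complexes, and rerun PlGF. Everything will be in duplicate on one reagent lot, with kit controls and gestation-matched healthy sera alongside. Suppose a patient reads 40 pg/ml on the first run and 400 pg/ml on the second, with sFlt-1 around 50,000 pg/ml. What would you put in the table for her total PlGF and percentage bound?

I'd put her total PlGF at 400 pg/ml and the bound fraction at 90%. The first run gives 40 pg/ml free, heating releases another 360 pg/ml, and 360 divided by 400 is 90%.

The second reading stands as the total provided PlGF survives the heat, so could 70 °C spoil it for the antibodies? PlGF is a compact, disulfide-linked dimer with a cystine knot, a fold that tolerates heat well, whereas the large, multidomain sFlt-1 unfolds much more readily. I'd expect little loss in ten minutes. Even if you lost a fifth, her true total would be 500 pg/ml and the bound fraction would only move to 92%.

Do the amounts fit? Her sFlt-1 comes to roughly 500 pM, against roughly 10 pM of PlGF, so there is ample receptor to hold most of it. Her row can read free PlGF 40 pg/ml, total PlGF after heat dissociation 400 pg/ml, and calculated bound PlGF 360 pg/ml (90%).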